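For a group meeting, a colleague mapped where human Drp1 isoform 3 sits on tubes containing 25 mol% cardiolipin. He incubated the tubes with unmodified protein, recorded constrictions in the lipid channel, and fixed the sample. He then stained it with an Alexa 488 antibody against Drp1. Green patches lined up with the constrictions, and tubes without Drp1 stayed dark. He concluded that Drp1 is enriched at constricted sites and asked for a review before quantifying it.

His reading is reasonable, and he can go ahead. Alexa 488 causes trouble when it is coupled to Drp1's own cysteines before the reaction. The modified enzyme can lose lipid-stimulated GTPase activity and binding, while unlabeled protein in the same mixture carries on working. Here the dye arrived on an antibody after fixation. Every Drp1 molecule was unmodified while it bound and constricted the membrane, so the label could not have altered those events.

He should align the channels, subtract background, and compare antibody intensity at constrictions with that on neighboring stretches of the same tube. Marking constrictions from the lipid image before viewing the green channel will keep the selection unbiased. As with any immunostaining, he should exclude tubes that moved or broke during fixation and repeat the measurement on independent preparations.

A move to live imaging with tagged Drp1 would call for his own binding and activity tests on the probe alone, since those probes behave inconsistently across labs. This experiment needs no such addition.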